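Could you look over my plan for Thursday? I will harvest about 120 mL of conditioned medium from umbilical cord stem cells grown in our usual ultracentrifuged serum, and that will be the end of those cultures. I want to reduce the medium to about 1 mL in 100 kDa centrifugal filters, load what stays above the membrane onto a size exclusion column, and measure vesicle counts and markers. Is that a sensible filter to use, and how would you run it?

You are filtering after harvest and keeping what the membrane retains, so a 100 kDa unit suits the job.

These filters cause trouble when people pass serum through them and feed cells the filtrate. Most of the protein stays behind with the particles, and stem cells can grow slowly in the resulting medium while their viability looks normal. Your cells will have finished growing, and nothing has to live in your filtrate. The retained vesicles are your product.

I would run the day as follows.

1. Collect the medium and count the cells, so that you can relate yield to cell number. Take an equal volume of matching cell-free medium through every step, since ultracentrifuged serum still contributes particles.
2. Spin at 300 × g for 10 minutes to remove cells. Transfer the supernatant and spin at 2,000 × g for 20 minutes to remove debris.
3. Rinse the filter units with particle-free phosphate-buffered saline.
4. Load the cleared medium and spin at 4°C within the manufacturer's speed limit. Top up in stages, and keep the membranes wet.
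5. Stop a little below your target volume. Recover the concentrate, rinse the membranes gently with a small amount of buffer and pool everything to about 1 mL. If it turns viscous, stop sooner and divide it between column runs.
6. Load the equilibrated column within its volume and protein limits. Serum protein will have concentrated along with the vesicles, and the column will separate much of it into later fractions.
7. Measure particles and protein across the fractions, pool the early particle-rich ones and examine your markers alongside the processed blank.

Save a little cleared medium before concentrating so that you can estimate recovery, and go ahead with the 100 kDa filters on Thursday.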